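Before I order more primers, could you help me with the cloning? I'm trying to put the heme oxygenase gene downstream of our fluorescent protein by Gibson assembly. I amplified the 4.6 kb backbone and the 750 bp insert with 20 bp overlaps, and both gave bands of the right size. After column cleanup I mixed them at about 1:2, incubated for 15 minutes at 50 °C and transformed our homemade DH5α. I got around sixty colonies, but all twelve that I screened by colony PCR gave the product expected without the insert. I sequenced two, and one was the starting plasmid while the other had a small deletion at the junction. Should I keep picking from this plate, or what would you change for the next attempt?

I'd stop picking, and you probably don't need new primers. The starting plasmid points to template carryover, while the deletion suggests backbone closing on itself. Column cleanup prevents neither.

1. Check the overlaps on your map. Each should match only its intended backbone end, with a melting temperature of about 50 °C or more. Look for repeats, especially a duplicated ribosome binding site, that could let the backbone close.
2. Repeat the backbone PCR with only 0.1 to 1 ng of template, then add 1 µL of DpnI per 50 µL for an hour at 37 °C. Treat the insert too if it came from a plasmid.
3. Gel-purify the backbone to remove shorter products.
4. Assemble 50 to 100 ng of backbone with a threefold molar excess of insert (25 to 50 ng) for 60 minutes at 50 °C.
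5. Transform a backbone-only reaction alongside. If adding insert gives several times more colonies, screen eight and sequence two positives.

Expect fewer colonies once the background is gone. If both plates are empty, test your cells with a known plasmid, and use commercial ones if they give under about ten million colonies per microgram. If the cells are good, try fresh assembly mix. Should empty clones persist, that is the time to order primers with unique 30 to 40 bp overlaps.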